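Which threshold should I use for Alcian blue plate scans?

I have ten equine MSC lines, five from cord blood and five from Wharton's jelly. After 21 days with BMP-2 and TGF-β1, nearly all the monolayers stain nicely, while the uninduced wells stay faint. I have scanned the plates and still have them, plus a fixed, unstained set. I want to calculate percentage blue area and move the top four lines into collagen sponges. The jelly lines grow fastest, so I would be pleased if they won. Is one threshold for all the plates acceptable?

No threshold on a plate scan will settle this, because blue area includes blue cells. Lines that make little cartilage in 3D can stain about as strongly as good ones, with the colour held inside their cell bodies. Your faint controls do not exclude this, since cellular staining can appear with induction. Normalising to cell count will not help either. Establish location first, and give credit only for matrix.

1. Use plates stained at pH 1 and hide their identities behind codes. Take paired brightfield and phase contrast images with 10× and 20× objectives before any extraction.
2. Call each field unstained, intracellular, extracellular or mixed. Ask whether the colour stops at the cell outline or continues across the gaps. Leave dense clumps unresolved unless matrix shows at the rim.
3. Keep lines with reproducibly more extracellular stain than their own controls. Drop those with only intracellular stain, however handsome the well.
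4. Rank the remainder by the fraction of induced fields containing blue matrix minus the same fraction in controls. This score is unvalidated, and differences within replicate scatter are ties.
5. List the results by tissue and give ties to cord blood. A jelly line that deposits matrix remains a candidate, though its growth rate is no argument for it.

With leftover cells, compare COL2A1 and SOX9 using a single calibrator for all ten lines. A poor line can show impressive induction over its own tiny baseline.

After 28 days in sponges, confirm with safranin O and type II collagen protein, and look for type I collagen and mineralisation. The evidence for stain location is qualitative and tangled up with tissue source, so it is better at exposing false positives than at ordering your cord blood lines. Seeding one reject will help you test it. Should every line turn out to have almost all its blue outside the cells, ordinary dye extraction is fine.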